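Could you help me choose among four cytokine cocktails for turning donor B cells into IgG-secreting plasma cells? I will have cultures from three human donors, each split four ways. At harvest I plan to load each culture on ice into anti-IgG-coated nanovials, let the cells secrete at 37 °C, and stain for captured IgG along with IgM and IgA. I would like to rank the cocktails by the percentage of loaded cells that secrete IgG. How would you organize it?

Each percentage will begin in a tube where all the cells and coated nanovials sit in the same liquid. With cultured human B cells, that stage puts IgG signal on nanovials holding IgM-positive cells despite the ice. Stray IgG from neighbors is the likely explanation, and once captured it survives normal washing. If you count those nanovials as secretors, your ranking will partly reflect background, so deal with this during loading.

Treat all twelve cultures alike.

1. Put 244,000 cells in 50 µL. Before they see any nanovials, add 5 µL of soluble anti-IgG as a blocker, giving 25 µg/mL in that suspension.
2. Skip any wash and combine them on ice with about 1.4 nanovials per cell.
3. Top up with 1 mL of biotin-free medium and let them rest on ice, undisturbed, for one hour.
4. Transfer to a strainer and give two 1 mL rinses with wash buffer. This clears free cells and also the blocker, which could otherwise intercept the secretion you are comparing.
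5. Move the nanovials into warm, blocker-free medium, rotate for 30 minutes at 37 °C, and stain on ice.
6. Gate IgG secretors against the IgM- or IgA-positive cells of each individual sample, calculate their percentage among cell-loaded nanovials, and compare cocktails within each donor.

Is this sure to work? For cultured human B cells loaded this way, you can rely on less false signal, though some will remain, which is why each sample supplies its own negatives. If you later switch to thawed plasma cells, the benefit isn't established and blocking is only worth a try. You would then load one batch containing known non-secretors with and without blocker, looking for dimmer non-secretors and an undimmed bright population. For the cultures you describe, block every tube and rank the cocktails on the resulting percentages.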